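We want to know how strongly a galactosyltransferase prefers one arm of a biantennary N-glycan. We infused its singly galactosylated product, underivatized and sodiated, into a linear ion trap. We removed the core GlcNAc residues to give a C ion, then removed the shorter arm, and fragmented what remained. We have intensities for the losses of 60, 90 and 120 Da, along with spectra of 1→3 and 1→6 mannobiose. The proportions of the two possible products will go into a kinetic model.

First match the 1→6 reference to the cleavage that came last. Cross-ring losses arise mainly at the reducing sugar, here the branching mannose, and reflect both its linkage and how the ion was made. An unbranched 1→6 residue gives 60, 90 and 120 Da losses near 5:3.5:1. One that has just lost its 3-arm gives about 4:6:1.

Now follow a pure 6-arm product through a mannobiose subtraction. Matching the 60 Da loss scales the reference by 4/5, giving 4:2.8:0.8. The leftover 90 Da signal is 6 − 2.8 = 3.2, out of 11 in total. About 30% of the signal would be credited to a nonexistent 3-arm product, understating the enzyme's selectivity.

Use 4:(6±1):1 instead. Assign 1→3 only when the 90 Da loss is at least five times each other loss, and suspect a mixture between these patterns. Then start again from the intact glycan and remove the core last, expecting about 5:3.5:1 for the 6-arm product.

These empirical ratios have narrow support, so verify them with standards. Your model must allow for an undetected minor isomer.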